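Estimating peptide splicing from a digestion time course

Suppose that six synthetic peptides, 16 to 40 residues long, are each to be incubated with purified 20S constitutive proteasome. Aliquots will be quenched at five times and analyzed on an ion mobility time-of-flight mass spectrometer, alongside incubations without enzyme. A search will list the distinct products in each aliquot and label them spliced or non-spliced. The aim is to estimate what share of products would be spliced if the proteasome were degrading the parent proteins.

Dividing all spliced sequences by all sequences gives too high an estimate. About half of the unique products that keep an end of the substrate are assigned as spliced, compared with roughly one in eight from its interior. Ends contribute heavily to the products of a short peptide and very little to those of a protein. Pooled shares therefore tend to fall from nearly half at 15–20 residues to about a fifth at 25–45, while whole proteins give a tenth to an eighth. Sampling at more times does not remove this bias.

Process each substrate as follows.

1. Remove products that also occur in the incubation without enzyme.
2. Search the undigested substrate for faulty synthesis products, particularly chains with missing residues, and discard any digestion product that shares a junction with one. The proteasome cuts these chains into fragments that look spliced. Because those fragments require enzyme, step 1 misses them.
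3. Impose one minimum length, such as eight residues, on both spliced and non-spliced products.
4. Label a product terminal if it includes the first or last residue of the substrate. In a spliced product, that residue may lie in either partner. Label everything else internal.
5. At each time, calculate the terminal share as unique spliced terminal products divided by all unique terminal products. Calculate the internal share in the same way from the internal products.
6. Confirm any product on which a conclusion rests by digesting an independently synthesized batch. A false product becomes undetectable when the impurity behind it is absent.

The resulting shares describe the variety of sequences, and say nothing about molar yield. Plot two curves for each substrate, compare the six substrates within each class, and base the discussion of the parent proteins on the measured internal shares.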